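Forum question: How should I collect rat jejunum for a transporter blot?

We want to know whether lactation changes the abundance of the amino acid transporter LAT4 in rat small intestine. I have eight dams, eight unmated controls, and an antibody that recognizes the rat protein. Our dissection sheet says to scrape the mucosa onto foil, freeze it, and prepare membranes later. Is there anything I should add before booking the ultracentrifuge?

Best answer: Most people would scrape and freeze, trusting speed to protect the sample. In mice, that can leave LAT4 too degraded to blot, probably because torn cells mix with mucus and digestive proteases. I would clean the tissue and release intact villi before breaking any cells.

Work at 0–4°C in calcium- and magnesium-free PBS, adding protease and phosphatase inhibitors at collection and lysis. Open the gut, gently wipe off the mucus, and shake 1–2 cm pieces through three 20 mL washes of 10 seconds each. Rotate for 30 minutes in PBS with 2 mM EDTA, then discard the liquid. Collect villi in fresh PBS with five gentle inversions, and repeat with 15 vigorous ones. Pellet at about 400 × g for five minutes and rinse. Only then should you sonicate and prepare membranes.

This is a mouse procedure whose advantage has not been quantified, so try both preparations on a spare rat. Check villus release under a microscope, then look for a strong full-length band with few smaller fragments.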